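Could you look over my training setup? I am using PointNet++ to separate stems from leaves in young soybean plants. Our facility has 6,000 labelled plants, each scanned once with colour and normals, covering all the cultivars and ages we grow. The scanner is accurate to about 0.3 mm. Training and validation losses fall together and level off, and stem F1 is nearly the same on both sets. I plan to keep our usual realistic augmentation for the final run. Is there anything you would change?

A network that sees the same few dozen plants repeatedly can memorise them. Its training loss then falls while its held-out loss climbs. In that situation, provided the points carry colour and normals, coordinate jitter of roughly 4-11% of plant height can help far more than scanner-sized noise, probably because it makes positions too unreliable to memorise.

You have 6,000 plants, however, and your network does as well on unseen ones as on its training set. There is no such overfitting to correct, so go ahead as planned.

1. Keep training, validation and test sets separate by plant, with your cultivars and ages represented in each.
2. Retain your usual augmentation. Gaussian jitter near 0.3 mm, rotation about the vertical and a fresh point subsample per batch are all reasonable.
3. Select the checkpoint by validation stem F1, since a class average can hide weak stem labelling.
4. Score the unaltered test clouds once, and report each organ separately.

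Revisit the noise level if you later train on a new crop with only a few dozen labelled plants.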